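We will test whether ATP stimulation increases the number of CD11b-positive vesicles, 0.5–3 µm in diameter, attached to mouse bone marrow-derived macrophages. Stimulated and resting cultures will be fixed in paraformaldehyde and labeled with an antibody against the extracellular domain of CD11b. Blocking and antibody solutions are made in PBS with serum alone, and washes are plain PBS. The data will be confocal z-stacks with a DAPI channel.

A hurried count from one focal plane would miss vesicles on top of cells and could include fragments of dying cells. We will therefore score entire stacks and reject bodies containing nuclear material.

Detergent stripping is a concern when the target lies inside attached vesicles, because ordinary permeabilization can remove them from fixed cells. Our epitope faces outward and none of our solutions contains detergent. Conventional surface staining is therefore appropriate, and we will proceed without any permeabilization step, using the same gentle handling for all coverslips.

An observer blinded to treatment will choose fields in the DAPI channel and count attached CD11b-positive vesicles above 0.5 µm on every complete cell. For each culture, we will divide total vesicles by total cells scored, including cells with none. We will also give the proportion of cells with at least one vesicle, because secretion is unsynchronized. Stimulated and resting cultures will be paired by donor mouse, and we will report the mean paired difference in attached vesicles per cell with its 95% confidence interval.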